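Telomere repeats on a control plasmid can leave a plate of Pif1-deficient yeast nearly bare, probably by hindering the plasmid's establishment or maintenance. Since DNA repair is scored against that control's colony count, the mutant's repair looks better than it is.

Viral entry screens can be fooled too. The standard comparison envelope, VSV-G, fails in certain cell lines, probably through a block to its own route, and every envelope divided by it there gets an undeserved boost.

In both, the supposed constant varies with the conditions under comparison.

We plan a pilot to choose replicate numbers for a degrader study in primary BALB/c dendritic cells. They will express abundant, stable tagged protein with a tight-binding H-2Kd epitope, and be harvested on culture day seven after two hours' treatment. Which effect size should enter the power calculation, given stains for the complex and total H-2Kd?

The customary ratio again assumes an indifferent control, with total H-2Kd standing where the plasmid and envelope stood. This reference might climb, however, shrinking the effect and misdirecting the sample size.

Destroying one abundant antigen can boost its presenting allotype, probably because peptides are limiting. For these cells that is only a suspicion, borrowed from macrophages. Base the calculation on the undivided specific signal, minus antigen-free background, and its variation between mice. Track H-2Kd separately, and budget for antigen-free cultures with degrader and vehicle, plus a non-binding allotype stain. Increased peptide supply should lift only H-2Kd, and only where antigen is present.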